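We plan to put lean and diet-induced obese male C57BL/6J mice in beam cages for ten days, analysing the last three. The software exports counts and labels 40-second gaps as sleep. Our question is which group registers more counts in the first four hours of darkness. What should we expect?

Cage novelty is the obvious worry, but you allow a week for settling in.

What caught my eye was a rule developed in one kind of animal being applied to another, which can make them seem alike. Human serum similarly sets expectations too high for one transporter's share of cholesterol export into mouse serum. In obese mice, inactivity cutoffs from 20 to 50 seconds can miss the extra sleep that EEG reveals, so sleep comparisons need direct recording.

To mislead you, though, that rule must lie between the data and your answer. Your sleep column may well be wrong, but the counts are tallied before it is calculated. Expect fewer in the obese group. Run as planned, compare counts per mouse, and report them as locomotor activity.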